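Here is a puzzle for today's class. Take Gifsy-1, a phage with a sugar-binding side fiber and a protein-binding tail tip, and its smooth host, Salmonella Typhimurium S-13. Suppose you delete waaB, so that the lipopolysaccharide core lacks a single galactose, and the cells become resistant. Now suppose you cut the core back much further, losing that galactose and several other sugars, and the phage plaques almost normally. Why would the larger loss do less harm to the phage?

For this phage and host, we know the reason. O-antigen keeps the tail tip away from the outer membrane proteins, so attachment to smooth cells depends on the side fiber binding that galactose, Gal II. Because Gal II sits on a branch, you can remove it and keep the O-antigen. The phage loses its hold and still faces the barrier. Cut the main chain, though, and the O-antigen goes too. Now the tip can reach OmpC, and that route needs no Gal II.

Had you plated only the truncations, you would have dismissed the very sugar that wild-type infection requires. Other phages need not switch so completely, but check whenever your host is smooth.

Make the branch deletion where the core allows it, confirm the O-antigen by silver staining, and complement. Compare truncations with a rough strain whose core is complete, measure adsorption even where you see plaques, and delete candidate proteins in both smooth and rough cells. When the branch mutant resists and the truncations plaque, do your receptor mapping in smooth cells.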